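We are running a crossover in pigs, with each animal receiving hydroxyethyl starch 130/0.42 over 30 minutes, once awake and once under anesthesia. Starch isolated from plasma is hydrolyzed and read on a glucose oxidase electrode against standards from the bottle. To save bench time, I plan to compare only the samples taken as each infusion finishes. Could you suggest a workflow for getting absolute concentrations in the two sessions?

Add an o-toluidine total-glucose assay on the same hydrolysates and standards, and take your concentrations from that. Your electrode sees only unsubstituted glucose, and sampling promptly won't protect you. Circulating starch becomes more heavily substituted than the bottled material, mostly during the infusion itself.

Anticipate o-toluidine results around 15–30% above the electrode's straight away, much as you would four hours later. Measure both sessions directly, since that range is no correction factor. Verify that the assays agree on freshly spiked, ice-cold blank plasma, and never align them using your end-of-infusion samples.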